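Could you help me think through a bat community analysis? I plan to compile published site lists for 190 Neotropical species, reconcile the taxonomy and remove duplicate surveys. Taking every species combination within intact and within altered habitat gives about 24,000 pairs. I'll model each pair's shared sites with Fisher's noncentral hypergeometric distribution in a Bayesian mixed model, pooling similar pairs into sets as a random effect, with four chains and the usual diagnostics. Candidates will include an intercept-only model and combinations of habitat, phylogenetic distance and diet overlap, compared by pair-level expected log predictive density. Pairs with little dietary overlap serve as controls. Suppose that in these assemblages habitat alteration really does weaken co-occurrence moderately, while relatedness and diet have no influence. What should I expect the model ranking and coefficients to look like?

Let's follow a bat record through. It enters a site list, survives taxonomic cleaning and contributes to shared-site counts. Missed detections blur those counts. Conditioning on each species' occupancy then leaves commonness behind, so what reaches the model is association beyond that expected from occupancy. Rare species contribute little information.

Each record also gets reused in up to 189 pairs. Could that manufacture a diet or phylogeny effect? It can make uncertainty look too small, but conditioning removes the most obvious shared influence, and the set effect absorbs some remaining variation. A convincing false winner would need species' residual quirks to line up with diet or relatedness. With neither having an influence, small chance gains are much likelier than anything rivalling a habitat shift across thousands of pairs.

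Next we pool into sets, where the habitat signal could leak into the random effect. When we leave out one pair, its set-mates still inform the prediction, so even the intercept-only model recovers some of that signal. This narrows the gap, but erasing it would require few, very well-estimated sets. With many sparse sets, one shared habitat coefficient predicts better.

We should therefore expect habitat-only to rank first or effectively tie with larger models containing habitat, with models lacking it behind. The altered-habitat coefficient should be negative, including among the low-overlap controls, while diet, phylogeny and interactions sit near zero. If a larger model edges ahead with tiny extra coefficients, we still read the result as habitat alone.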